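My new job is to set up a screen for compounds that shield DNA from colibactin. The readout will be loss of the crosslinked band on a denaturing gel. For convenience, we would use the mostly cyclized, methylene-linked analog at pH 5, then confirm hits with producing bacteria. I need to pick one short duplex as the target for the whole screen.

Ordinarily I would pick whichever duplex gives the analog's strongest band, but that could have me protecting a site colibactin rejects. This analog at pH 5 robustly crosslinks sites with two central GC pairs, which bacterial colibactin at pH 7.4 hardly crosslinks at all. So I will first rank an AT-rich duplex against its double-GC counterpart with each agent, using subsaturating doses and vehicle and nonproducer controls, and testing the analog in both its buffer and bacterial medium. Unless rankings and mapped reacting bases match, I will screen with bacteria on the AT-rich duplex.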